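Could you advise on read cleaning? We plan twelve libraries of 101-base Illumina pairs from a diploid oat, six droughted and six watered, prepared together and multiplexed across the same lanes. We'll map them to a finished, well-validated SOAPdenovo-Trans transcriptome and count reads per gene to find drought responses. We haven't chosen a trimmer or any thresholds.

Most people would ask about batch effects first, but joint preparation and shared lanes keep batch from tracking treatment.

I did pause over applying a customary cleanup ahead of a tool with needs of its own, since a default can leave such a tool far below its best. Routine desalting of yeast extract, for instance, can make a good fuel for protein synthesis look inferior. Similarly, SOAPdenovo-Trans at k = 25 can recover half as many conserved genes after light trimming, so it should get corrected reads and a Q15 sliding window.

That loss requires the reads to pass through the assembler, though, and yours never will. Your reference is already built. For counting, light trimming maps roughly 5–12% more reads, and error correction makes little difference. Remove adapters, trim gently with Skewer, treat all twelve libraries alike, and go straight to mapping.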